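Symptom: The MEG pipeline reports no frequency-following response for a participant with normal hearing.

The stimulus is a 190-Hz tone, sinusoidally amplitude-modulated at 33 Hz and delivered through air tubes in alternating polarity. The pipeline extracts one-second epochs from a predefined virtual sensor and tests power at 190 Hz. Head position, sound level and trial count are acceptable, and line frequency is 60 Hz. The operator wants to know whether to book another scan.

Possible cause: The pipeline examines just one of the stimulus's three frequencies. The others are the sidebands, 157 and 223 Hz. Whether the sensors are magnetic or electric, activity locked to either is a valid response, and it may be measurable when the carrier response is not.

Fix: Reanalyze before rebooking. Neither sideband is a line harmonic, so configure all three targets for all participants. Average by polarity, subtract, and run an unpadded Fourier transform. At each target, calculate power divided by mean power in 20 adjacent bins, masking line harmonics and other responses. One ratio above 4.54 is sufficient, corresponding to F(2, 40) at 0.05/3. Keep the 33-Hz envelope response separate.

Verification: Put the same number of silent epochs through the complete rule to estimate false alarms. Confirm that peaks vanish with the tubes clamped, since transducer leakage includes sidebands. Support for this fix is sparse and comes from EEG, so track which targets pass on your scanner.

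If unresolved: Examine the noise floor and record "not detected," which alone does not show a disorder.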